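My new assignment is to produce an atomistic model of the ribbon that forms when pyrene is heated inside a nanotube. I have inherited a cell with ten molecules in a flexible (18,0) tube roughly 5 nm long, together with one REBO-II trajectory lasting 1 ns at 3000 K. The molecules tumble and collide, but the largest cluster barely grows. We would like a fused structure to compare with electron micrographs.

The carbons that should join are probably still occupied by hydrogen. I can check by rerunning without it: if fused rings appear, C–H chemistry is the obstacle. That run is only diagnostic, because a ribbon needs hydrogen along its borders, and bare carbon tends to roll up. Extra heat would destabilize the host.

I therefore need a modestly weaker bond, around 3.7–4.0 eV instead of 4.53 eV. With all hydrogen present, I will change just the exponent of the C–H attraction from 1.4344 to 1.54 Å⁻¹, giving about 3.8 eV. Then I will try every hundredth from 1.50 to 1.57, holding each run at 3000 K for 1 ns before minimizing.

For each product I need the hexagon count, the mean distance of guest atoms from a fitted plane, and the attached hydrogen. I want plentiful hexagons, a distance near 0.7 Å, and roughly 40–50 hydrogens on my 160 carbons. Leftover hydrogen-rich pieces call for a higher exponent, while bare shells call for a lower one.

Packing sensitivity is unknown, so I will repeat from several arrangements. Having tuned for a ribbon, I cannot claim to have predicted one.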